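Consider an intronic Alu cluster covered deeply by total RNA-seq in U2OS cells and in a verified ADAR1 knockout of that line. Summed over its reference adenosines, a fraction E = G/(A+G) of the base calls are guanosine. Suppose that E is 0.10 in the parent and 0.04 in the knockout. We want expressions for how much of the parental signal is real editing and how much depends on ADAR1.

Taking 0.04 as background would declare 40% of the signal spurious, although nearly all of it could be editing. Guanosines arise from artifacts, from ADAR1, and from ADAR2, which edits intronic repeats widely.

Let B be the artifact level, assumed equal across genotypes. Let R be the editing that ADAR2 sustains alone, and D the editing lost with ADAR1. Then:

E(parent) = B + R + D

E(single) = B + R

These equations cannot separate B from R. An ADAR1/ADAR2 double knockout supplies the missing measurement:

E(double) = B

The real fraction is thus 1 − E(double)/E(parent). Accept the cluster at 0.85 or above, reject it near zero, and otherwise leave it ambiguous. Here, acceptance requires E(double) of at most 0.015.

The ADAR1-dependent share is D/(D + R), or [E(parent) − E(single)]/[E(parent) − E(double)]. Because the enzymes may compete, R need not equal ADAR2's contribution in the parent.

R can approach half of the real signal, but findings differ among laboratories. Measure E(single) − E(double) in your own cells, treating introns and untranslated regions separately.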